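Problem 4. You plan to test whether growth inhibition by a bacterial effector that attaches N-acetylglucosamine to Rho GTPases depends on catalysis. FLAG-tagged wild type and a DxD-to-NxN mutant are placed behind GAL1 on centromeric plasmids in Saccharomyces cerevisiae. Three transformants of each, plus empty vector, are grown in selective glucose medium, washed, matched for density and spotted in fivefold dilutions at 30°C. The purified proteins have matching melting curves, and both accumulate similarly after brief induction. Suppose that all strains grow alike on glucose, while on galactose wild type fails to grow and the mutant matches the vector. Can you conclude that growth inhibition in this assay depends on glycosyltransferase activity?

We need to know whether the mutant spares the cells because it cannot transfer sugar or because something else changed along with the mutation. The obvious alternative is a misfolded or scarce protein. Matching melting curves argue against a global folding defect, and similar accumulation shows that yeast makes both versions. Brief induction is the right time to compare them, since later measurements would set sick cells against healthy ones. Both carry FLAG, so the tag cannot explain the difference.

Next we look at the cultures. Moving from glucose to galactose changes metabolism and introduces a lag, but the mutant and vector strains make the same switch and grow. Equal growth on glucose shows that we spotted comparable numbers of viable cells. Centromeric plasmids limit variation in copy number, and three transformants make a chance defect in galactose use implausible. The burden of making a foreign protein is also shared by the mutant, which grows as well as the vector.

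Could the substitution have removed some other function? In this enzyme family, the DxD motif coordinates the divalent metal and helps position the UDP-sugar, so replacing its aspartates with asparagines is a conservative, mechanistically direct way to disable catalysis. We can imagine a separate toxic binding activity that needs those same residues, but nothing here suggests one. Any residual activity in the mutant would tend to shrink the contrast, so it could not have produced the one we see.

Finally, we check the scope of the claim. We are asking whether inhibition requires the enzyme's activity, and we can answer that without identifying which yeast Rho protein, or other substrate, is responsible.

The risk of a misleading comparison is small. We can conclude that growth inhibition in this assay depends on glycosyltransferase activity, with no further control needed.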